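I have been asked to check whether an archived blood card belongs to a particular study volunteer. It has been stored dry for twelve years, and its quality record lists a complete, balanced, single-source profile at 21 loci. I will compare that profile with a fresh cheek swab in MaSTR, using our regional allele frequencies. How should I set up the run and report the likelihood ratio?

Most people would worry about degradation, but a complete, balanced profile disposes of that.

I pause instead at having to specify a contributor number, since a wrongly imposed structure shifts error into whatever is estimated. In MaSTR mixtures, one person too many tends to put non-contributors above 1 on the Simple ("sub-source") LR, probably because they can switch components between loci. There I would need the Overall ("sub-sub-source") LR, which averages whole-profile ratios over positions and keeps non-contributors below or near 1.

That trouble requires more than one position, and this card is single-source. With one contributor there is no spare component and nowhere to switch. Averaging over a single position just returns the product across loci, so the two calculations coincide. I'll enter one contributor, run the comparison as usual, and report the ordinary sub-source figure.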